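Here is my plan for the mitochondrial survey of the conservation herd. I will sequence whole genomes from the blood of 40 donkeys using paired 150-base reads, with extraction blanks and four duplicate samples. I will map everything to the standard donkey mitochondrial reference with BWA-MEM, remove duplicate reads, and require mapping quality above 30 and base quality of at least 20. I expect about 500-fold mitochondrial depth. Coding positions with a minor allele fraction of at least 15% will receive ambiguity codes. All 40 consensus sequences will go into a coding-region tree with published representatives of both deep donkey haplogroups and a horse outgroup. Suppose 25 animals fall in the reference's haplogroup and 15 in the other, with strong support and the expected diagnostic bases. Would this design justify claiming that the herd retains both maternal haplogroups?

Your claim needs at least one real representative of each lineage, so what matters is whether anything could manufacture an entire group. The most relevant candidate is mitochondrial sequence that has been copied into the nuclear genome. With only a mitochondrial reference available, reads from those copies can map to it with high quality, and your filter will not necessarily remove them.

Could they turn 15 animals into a second haplogroup? Even in blood, mitochondrial genomes normally outnumber any single nuclear locus many times over. At 500-fold depth, nuclear reads should be a small minority, and where they reached 15% they would produce an ambiguity code, which tends to weaken an assignment. To create your result, they would have to overwhelm the true sequence at diagnostic sites across the coding region, carry precisely the other haplogroup's bases, and do so in only some animals. Old nuclear copies would more likely fall outside both donkey groups than sit securely within one.

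Bias toward the reference is also a small concern. Donkey lineages are similar enough for 150-base coding reads to map well from either, and any bias would pull animals toward the reference's group, so it cannot explain the 15 that differ. The other 25 have deep read support for their own diagnostic bases. Contamination would tend to give mixed calls, and your blanks and duplicates provide checks on it. Swapped labels within the herd would misassign individuals while leaving both lineages present. Finally, the published representatives anchor the groups' identities, and using coding sequence avoids the repeats and rapid recurrent changes of the control region.

Some of these donkeys may share mothers or grandmothers, so the counts would not tell you how many founding females each lineage represents. That has no bearing on whether both survive in the herd.

Yes, the result you describe would justify saying that the herd retains both maternal haplogroups, and I would hold that conclusion with high confidence. The survey needs no additions for that purpose.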